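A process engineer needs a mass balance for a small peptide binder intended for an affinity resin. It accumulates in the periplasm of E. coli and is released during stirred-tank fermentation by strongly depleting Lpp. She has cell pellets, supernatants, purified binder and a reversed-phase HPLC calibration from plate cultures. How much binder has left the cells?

The usual acidification, clarification and HPLC counts only peptide that stays in solution. Write extracellular concentration as T = F + V, where F is free and V is probably enclosed in shed membrane vesicles. HPLC reports F + eV, with e the fraction acid extracts. If V dominates and e is small, almost everything is missed. Spikes add only to F, and plates cannot establish e for reactors. SDS dissolves membranes, so heat whole supernatant in it and run a Coomassie-stained Tricine gel with standards. Within their linear range, T in g/L equals band micrograms divided by supernatant microliters loaded. Accept HPLC only when it reproduces T on reactor samples.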